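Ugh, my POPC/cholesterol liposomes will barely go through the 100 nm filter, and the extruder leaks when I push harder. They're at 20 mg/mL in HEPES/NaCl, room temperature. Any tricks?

Warm it up and dilute it. Cholesterol stiffens POPC bilayers, and 20 mg/mL is fairly thick, so go to 5 to 10 mg/mL and extrude at 45 to 50 °C. Give the loaded extruder ten minutes to equilibrate, and stop forcing it, since that can tear the filter or crack a syringe.

It also helps to break up the big multilamellar vesicles first. Hydrate warm for 30 to 60 minutes with vortexing, then do five to ten freeze-thaw cycles between liquid nitrogen and warm water. Pass the suspension through a 400 or 200 nm filter 11 times before doing 21 passes at 100 nm. The odd number leaves your sample on the clean side. You can rescue the current batch this way, but use a fresh filter, as that one is probably clogged.

The leak is most likely just back pressure. To check, reassemble with wetted supports and a single polycarbonate membrane, making sure you haven't picked up a paper spacer, and push buffer through. It should pass easily with almost no loss. If it still leaks, reseat the needles, snug up the casing, and replace any nicked O-rings or worn plunger tips.

If buffer runs well but warm, diluted lipid keeps blocking fresh filters, suspect cholesterol crystals, particularly near or above 50 mol%. Remake the film from well-mixed chloroform stocks, dry it quickly while warm, and leave it under vacuum for at least two hours. Drop to around 30 mol% if the experiment allows.

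Should you need the full 20 mg/mL, heat and stepping down the pore size will often get you there, or you can stop at 200 nm if size isn't critical. Measure phospholipid afterwards if concentration matters, because clogged filters will have kept some.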